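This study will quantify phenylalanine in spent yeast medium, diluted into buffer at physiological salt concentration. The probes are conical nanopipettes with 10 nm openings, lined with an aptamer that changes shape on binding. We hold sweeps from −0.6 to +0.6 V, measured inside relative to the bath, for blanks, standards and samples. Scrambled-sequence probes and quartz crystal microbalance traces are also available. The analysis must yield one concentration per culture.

The primary outcome will be fractional current change from blank, (I − I0)/I0, on the low-current branch. We will use +0.5 V after confirming that r = log10(|I(+V)|/|I(−V)|) is negative, ideally near −0.5.

The larger current will serve only as a diagnostic. Switching alters both the layer's charge density and, it is thought, its permeability to ions. These contributions reinforce each other on the low branch but oppose each other on the high branch, where a working probe can appear dead.

The expected sign will be fixed beforehand from the microbalance traces. A frequency rise suggests contraction, predicting a smaller low-branch current and a more negative r. Expansion predicts the reverse.

Concentrations will be interpolated within the empirically responsive range and corrected for dilution. We will not impose an isotherm, and will dilute saturated samples further, since saturation may come well below the solution dissociation constant.

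Acceptance requires the predicted shift in r and unresponsive scrambled probes. Because this behavior is established for few aptamers, we will report both polarities at every concentration.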